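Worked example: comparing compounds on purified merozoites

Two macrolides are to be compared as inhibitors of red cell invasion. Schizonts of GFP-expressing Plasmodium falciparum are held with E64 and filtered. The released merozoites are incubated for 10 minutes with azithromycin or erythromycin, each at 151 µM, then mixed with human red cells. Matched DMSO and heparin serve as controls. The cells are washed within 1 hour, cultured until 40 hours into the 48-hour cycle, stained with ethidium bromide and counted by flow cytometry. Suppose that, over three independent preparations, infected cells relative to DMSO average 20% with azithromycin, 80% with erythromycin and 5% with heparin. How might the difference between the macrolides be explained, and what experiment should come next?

Counting parasites at 40 hours works as an invasion assay provided that the inhibitor washes away and the parasites that entered grow normally. Heparin, which stays outside cells, meets those conditions. Macrolides enter cells, and azithromycin accumulates in acidic compartments, so could it be killing or stunting parasites after entry?

The familiar macrolide action, inhibition of apicoplast translation, causes death in the following cycle, so it should barely affect this count. Faster killing occurs at high concentrations, but to explain your result it would have to remove about four fifths of the parasites after less than an hour's exposure plus whatever survives washing. Newly formed rings have little digestive vacuole in which to trap drug, and moderately stunted parasites should still be detected by GFP. Some contribution is possible, but it is unlikely to explain a fourfold difference.

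The assay also relies on merozoites remaining invasive, which they do only for minutes. However, the DMSO control undergoes the same ten-minute wait, so that decay lowers the overall yield without creating the difference between drugs.

The likeliest reading is that azithromycin is the stronger rapid inhibitor of invasion, giving 80% inhibition against 20% for erythromycin, by a mechanism separate from apicoplast translation. Its extra basic nitrogen and 15-membered ring could favour interaction with membranes or another merozoite target, although these data do not identify the mechanism.

Next, run dose-response curves for both drugs, counting rings about an hour after invasion as well as at 40 hours. Include an arm given the same drug pulse just after invasion, with heparin preventing further entry, and another in which only the red cells are pretreated and washed. I expect azithromycin to reduce the early ring count, with little effect in either added arm. Live imaging can then show whether attachment or entry fails.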